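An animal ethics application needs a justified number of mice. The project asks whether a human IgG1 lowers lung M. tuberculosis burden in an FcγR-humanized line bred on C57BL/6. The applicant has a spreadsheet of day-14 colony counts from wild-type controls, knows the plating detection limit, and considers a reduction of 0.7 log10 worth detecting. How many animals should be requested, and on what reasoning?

The number follows from how each count is generated.

1. Let C(t) be the mean control burden on day t, d the true antibody effect and L the detection limit, all in log10 CFU. Treated animals scatter around C(t) − d. The full effect is visible only when C(t) − L comfortably exceeds d.

2. C(t) depends on the mouse line. Untreated humanized mice can fall below wild-type mice at two weeks and become comparable by four, for unknown reasons. The spreadsheet may therefore overstate the available range, and a calculation based on it may promise power that the experiment lacks.

3. Waiting restores the range, while anti-human IgG becomes a concern after four to five weeks. These constraints suggest t ≈ 21 days. To keep antibody present that long, specify 50 μg intraperitoneally one day before infection and ten days after it.

4. Support for this date is limited to one laboratory and the Erdman strain, so request a pilot if possible. Two untreated lines, three harvests at weeks two, three and four, and seven or eight mice for each combination make 42 to 48 animals, all infected together. Select the earliest harvest at which humanized burdens near wild-type values and lie well above L.

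5. Let s be the humanized standard deviation at that harvest. With n mice per group, the difference in means has standard error s√(2/n). For 80% power at a two-sided 5% level, d must equal about 2.8 standard errors, giving n ≈ 16 × (s/d)². If s were 0.5, then d = 0.7 would require about nine per group. The request would be 18 mice, with sexes balanced as nearly as possible, plus the pilot.

6. State how the assumptions will be checked. Verify the control margin above L, compare final anti-human titers with baseline, and analyze lungs as the primary outcome, with counts below L left-censored.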